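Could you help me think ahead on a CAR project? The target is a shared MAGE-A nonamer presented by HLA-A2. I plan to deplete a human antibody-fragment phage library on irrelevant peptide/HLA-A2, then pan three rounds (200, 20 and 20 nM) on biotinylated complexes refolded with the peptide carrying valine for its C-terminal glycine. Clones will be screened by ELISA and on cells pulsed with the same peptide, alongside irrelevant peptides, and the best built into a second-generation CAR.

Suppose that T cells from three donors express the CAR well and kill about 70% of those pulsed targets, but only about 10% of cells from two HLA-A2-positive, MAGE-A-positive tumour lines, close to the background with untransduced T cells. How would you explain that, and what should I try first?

Good expression and 70% killing show that the CAR works, but every positive selection and screen used the valine peptide. Nothing required the antibody to recognise the glycine version that a tumour would make.

The C-terminal residue anchors the peptide in the F pocket of HLA-A2. Valine fits well, whereas glycine leaves the pocket largely empty. Although the side chain is buried, changing it can alter the position and mobility of the exposed residues that an antibody contacts. Depletion on irrelevant complexes would not remove clones that depend on that difference. The native complex is also likely to be short-lived and scarce, while pulsing can supply orders of magnitude more complexes than natural processing does.

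You can separate these explanations by titrating both peptides on T2 cells, from roughly 100 µM down to 1 nM, and measuring CAR responses alongside HLA-A2 stabilisation. If the native peptide loads but fails to trigger at comparable loading, reselect using native complexes. If it triggers well, investigate low presentation on the tumours. If it barely loads, recognition remains unresolved and the epitope itself may be a poor target.

Most likely, you have selected a CAR for an abundant, artificially stabilised complex that represents the tumour target poorly. Run the native versus valine peptide titration first, before changing the CAR design.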